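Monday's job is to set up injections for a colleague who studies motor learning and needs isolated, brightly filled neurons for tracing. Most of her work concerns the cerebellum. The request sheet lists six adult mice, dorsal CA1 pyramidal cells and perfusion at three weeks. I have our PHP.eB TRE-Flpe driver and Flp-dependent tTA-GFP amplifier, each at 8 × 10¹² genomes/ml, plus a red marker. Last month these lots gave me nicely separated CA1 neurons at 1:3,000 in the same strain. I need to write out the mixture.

Anyone would begin by reusing last month's recipe, with the driver diluted a thousandfold. Before copying it, I should recall when that goes wrong. A neuron becomes bright only after leaky Flpe recombines an amplifier and sets off feedback, and the ease of that step differs among cell types. Cortex wants a driver:amplifier ratio near 1:300 and Purkinje cells near 1:30, so a hippocampal mixture can leave them mostly dark. Diluting the whole preparation also causes trouble, since activation falls nonlinearly with genomes per cell.

Her sheet, though, specifies CA1 pyramidal cells. The cell type, strain, capsid and virus lots all match what has already worked for me, and 1:3,000 lies within the usual CA1 range of 1:10,000 to 1:1,000. I will use the recipe unchanged, with no new titration. A cerebellar dose of driver would only crowd the field with overlapping dendrites.

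I will make the thousandfold driver dilution in three tenfold steps. Then I will combine 1 µl of it with 3 µl of undiluted amplifier and 1 µl of twofold-diluted marker, leaving the amplifier at 60% of the mixture. As an arithmetic check, (8 × 10¹² × 1 ÷ 1,000) ÷ (8 × 10¹² × 3) comes to 1:3,000.

Each mouse gets about 250 nl in dorsal CA1, at my existing coordinates. After three weeks I will perfuse, section and look at native fluorescence, which should be bright enough without antibodies.

My routine check is to count green cells among red pyramidal cells, expecting a small minority. Weak red in an animal would send me to look at its injection, while strong red with hardly any green would make me recheck the driver dilution. Labelling will be thickest around the needle site, so I will point her to the cells slightly farther out, where individual arbors are easiest to follow.

The request can go ahead as booked.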